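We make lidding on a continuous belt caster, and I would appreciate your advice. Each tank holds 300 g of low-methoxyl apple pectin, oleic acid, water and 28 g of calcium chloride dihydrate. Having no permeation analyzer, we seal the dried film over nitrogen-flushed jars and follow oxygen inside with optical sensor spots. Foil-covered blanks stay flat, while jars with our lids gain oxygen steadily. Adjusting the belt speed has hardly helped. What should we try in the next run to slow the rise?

Try a tank with 35.6 g of anhydrous calcium propionate replacing the chloride. That delivers the same amount of calcium.

Belt speed cannot correct the tank chemistry. With chloride, the pH tends to settle near pectin's pKa of 3.5, so only about half the acid groups carry the charge that calcium binds. Propionate, like acetate, is a weak base and brings the mixture into the range of 4.4–4.8 or so. Fuller crosslinking is the likely reason that less oxygen then gets through.

Feed the salt in gradually as a solution, mix vigorously, and read the pH of a cooled sample. Viscosity may double, so make sure the feed still levels on the belt.

Findings elsewhere are mixed, so let your jars decide. Set up several per salt at the humidity the lids will face. Calculate permeance by dividing the blank-corrected initial oxygen gain, in moles per second, by lid area and the oxygen partial pressure difference. Multiply by each lid's thickness, since a more viscous feed could look better merely by leaving a heavier layer.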